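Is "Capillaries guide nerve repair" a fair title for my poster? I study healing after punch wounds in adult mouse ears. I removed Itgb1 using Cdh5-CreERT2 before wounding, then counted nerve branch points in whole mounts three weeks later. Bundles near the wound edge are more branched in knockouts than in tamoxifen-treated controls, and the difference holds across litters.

Counts like these arise from deletion in every cell the driver reaches. In skin, that can include perineurial cells, which sheathe nerves and express VE-cadherin, and whose receptors can influence branching. Your title therefore credits capillaries prematurely.

Evidence from juvenile back skin may not transfer to wounded ears, so check a reporter for CD31-negative labeling around axon bundles, and test those cells for Itgb1 loss. If they lose it, repeat with an endothelial driver confirmed to leave them untouched. Meanwhile, use "Itgb1 in Cdh5-expressing cells shapes nerve branching after wounding."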